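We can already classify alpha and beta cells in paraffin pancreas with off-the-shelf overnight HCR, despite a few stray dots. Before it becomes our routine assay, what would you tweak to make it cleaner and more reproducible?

I'd change very little, since a few stray dots won't affect calls based on transcripts as abundant as insulin and glucagon. Most of the gain will come from standardizing, in this order.

1. Keep fixation consistent. Pancreas degrades its RNA quickly, so get thin pieces into 10% neutral buffered formalin immediately and fix for about 24 hours.

2. Use freshly cut 5 µm sections, and lock down your current retrieval time, temperature and any protease step.

3. Prewarm the probe washes to 37°C, never let sections dry during staining, and snap-cool each hairpin separately. Spin the stocks before pipetting to reduce aggregates.

4. Include a reference block and a no-probe section in every run, and compare new reagent lots with old ones.

5. Hold exposures constant and below saturation. Classify by mean cell intensity or positive area, so that isolated dots can't trigger a call.

If the dots still bother you, add one unstained section. Dots there are autofluorescence, so try a quencher or a redder dye. If they need probe, halve its concentration. Dots that appear with hairpins alone call for fresh hairpins, longer final washes or less hairpin, since an excess may stick or polymerize nonspecifically. The gain from diluting is uncertain, so compare 6, 20 and the standard 60 nM of each hairpin overnight on adjacent sections, each with a no-probe control. Keep the lowest that preserves detection of both cell types.

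The other optimization I'd try is amplifying for one to three hours at 60 nM alongside your overnight condition. These targets usually have signal to spare, and less glare makes neighboring cells easier to separate.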